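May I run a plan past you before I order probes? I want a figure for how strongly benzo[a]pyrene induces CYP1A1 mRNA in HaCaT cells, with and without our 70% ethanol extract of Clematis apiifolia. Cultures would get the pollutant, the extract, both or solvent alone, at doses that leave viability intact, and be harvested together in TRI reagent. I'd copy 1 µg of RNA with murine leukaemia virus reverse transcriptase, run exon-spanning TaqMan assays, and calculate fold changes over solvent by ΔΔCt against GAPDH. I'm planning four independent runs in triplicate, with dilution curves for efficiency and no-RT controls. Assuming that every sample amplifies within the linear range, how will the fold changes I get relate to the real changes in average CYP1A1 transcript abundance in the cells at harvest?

Your fold changes will be faithful if CYP1A1 RNA is converted to signal in the same proportion across treatments and GAPDH per cell stays about constant.

The first thing I'd consider is whether strong induction could exhaust the reverse transcription and compress the top of the range. One microgram of total RNA holds roughly 10 to 30 ng of mRNA. Even if induced CYP1A1 reached a generous 1% of that, it would be only 0.1 to 0.3 ng. A typical reaction contains enough nucleotide for roughly 10 µg of cDNA, with primers in large excess over the target, and induction barely changes the total template facing the enzyme. Incomplete copying should therefore affect each sample similarly and cancel in the ratio.

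At the other end, a scarce transcript in solvent controls could make the denominator unreliable. But 1 µg represents roughly 50,000 cells, so even one copy per cell would leave hundreds to a few thousand cDNA copies in a well receiving a twentieth of the reaction. That is comfortably above serious sampling noise, and your linear-range condition covers this end too.

Finally, either treatment could shift GAPDH. A 20 to 30% shift would bias the answer by a similar proportion, which matters for a marginal extract effect but is small beside an induction likely to be tenfold or more. Nothing here points to a large shift at doses that preserve viability, and with equal RNA input, a twofold change would show up as about one cycle in your raw GAPDH values.

Your fold changes should therefore track the real changes in average CYP1A1 transcript abundance at harvest, in both direction and approximate size, provided your dilution curves show matched efficiencies near 100% or you correct for them. Comparing the combination with benzo[a]pyrene alone will give the extract's effect on induction. I'd order the probes.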